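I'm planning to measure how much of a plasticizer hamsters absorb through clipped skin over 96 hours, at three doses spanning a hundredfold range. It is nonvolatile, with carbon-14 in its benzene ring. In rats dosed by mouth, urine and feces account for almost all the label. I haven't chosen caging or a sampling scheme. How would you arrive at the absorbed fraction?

Notice that your picture of this compound's fate was formed in one setting and is about to be used in another. Such pictures usually make the newcomer seem too familiar. Colloid chemists who estimate from long polymer chains how much short polymer will clump coated beads can fall so far short that nothing clumps, possibly because small coils slip into the coating.

Sampling hamsters as though they were rats would ignore their breath, and any label lost there would lower your absorption estimate.

For hamsters this is only a suspicion. In mice, though, a nonvolatile, ring-labelled compound that rats barely exhale can lose around a quarter of its absorbed label as CO₂ after a low skin dose. Even oral dosing of mice understates that. The evidence is narrow and the reason unknown, so run a 96-hour dermal pilot that includes your lowest dose. House animals singly in sealed flow-through chambers, guard the sites, and route air through two isopropanol traps and two 1 N sodium hydroxide traps on ice. Add exhaled label to excreta, cage rinse, gut contents, tissues and carcass, and retire the traps only if their share is negligible.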